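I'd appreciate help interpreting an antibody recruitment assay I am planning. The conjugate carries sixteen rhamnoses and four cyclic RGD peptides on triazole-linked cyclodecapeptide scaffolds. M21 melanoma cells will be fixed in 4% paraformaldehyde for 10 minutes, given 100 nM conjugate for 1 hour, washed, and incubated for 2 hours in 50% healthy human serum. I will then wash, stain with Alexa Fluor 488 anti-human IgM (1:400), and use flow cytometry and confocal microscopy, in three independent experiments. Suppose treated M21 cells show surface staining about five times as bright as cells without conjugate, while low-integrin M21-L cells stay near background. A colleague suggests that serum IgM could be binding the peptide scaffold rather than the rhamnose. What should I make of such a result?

A fixed M21 cell cannot internalise its integrins, so conjugate bound during the first hour stays on the surface. Brief fixation generally leaves some RGD binding intact, and four RGD ligands slow dissociation through the washes and two hours in serum. Any loss would weaken the signal rather than create it.

An arriving IgM then meets clusters of sixteen exposed rhamnoses. It could conceivably bind the peptide or triazoles instead, and M21-L cells would not reveal this, since they capture little conjugate of any kind. To explain fivefold staining, however, scaffold-reactive IgM would have to rival anti-rhamnose IgM, which is among the more abundant natural anti-carbohydrate antibodies and gains strong avidity from this display. The small scaffold is partly masked by its substituents, and healthy donors have no particular reason to recognise it. A dominant contribution is therefore unlikely.

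The result would be best read as integrin-dependent recruitment of natural IgM, very probably through rhamnose. A rhamnose-free conjugate or competition with free rhamnose would formally answer the colleague, but the plan is sound. The conclusion applies to fixed cells, with persistence on living cells and complement killing remaining separate questions.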